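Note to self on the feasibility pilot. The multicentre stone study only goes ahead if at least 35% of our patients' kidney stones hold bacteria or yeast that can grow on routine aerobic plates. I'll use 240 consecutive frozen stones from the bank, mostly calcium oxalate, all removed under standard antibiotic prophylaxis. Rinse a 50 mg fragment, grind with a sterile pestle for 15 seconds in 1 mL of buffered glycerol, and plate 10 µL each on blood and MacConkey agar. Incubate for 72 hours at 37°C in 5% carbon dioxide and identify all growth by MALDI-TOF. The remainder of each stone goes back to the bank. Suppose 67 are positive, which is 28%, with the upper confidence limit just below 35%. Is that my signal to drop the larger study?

Your 67 of 240 does exclude 35%, narrowly, but only for stones that yield a colony by this method. Your criterion is whether they hold culturable organisms, so I want to know what else would leave a plate blank.

Prophylaxis could, but the larger study's patients will receive it too, and any drug carried over is heavily diluted. Strict anaerobes fall outside your definition, and 72 hours on blood agar should recover the usual urinary bacteria and Candida. Freezing may have reduced viable numbers, which matters most if the assay is already near its detection limit. Contamination would inflate the count, so it cannot explain a shortfall.

That leaves how much stone reaches the agar. Each plate receives 1% of the suspension, equivalent to 0.5 mg. Even with perfect release, a fragment holding 50 viable organisms would average one colony across both plates and look sterile about 37% of the time. For organisms that MacConkey suppresses, only the blood plate counts. Release is also doubtful, because calcium oxalate is hard, and 15 seconds with a pestle may leave organisms inside grit that settles before you pipette. Sparse colonisation and sterility could therefore look identical.

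Could that change the decision? You need 84 positives, so just 17 of the 173 negatives, about one in ten, would have to be misses. I cannot say that they are, but your confidence interval makes no allowance for them, and you still have the stones.

So do not drop the study on this result. Reculture the negatives from the banked remainders, pulverising each rinsed fragment thoroughly and spreading the whole homogenate, sediment included, over several plates of the same media. Carry stone-free blanks through the process, since plating more also catches more contaminants. I am confident that 28% is insufficient grounds to stop, though the revised figure could still fall short.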